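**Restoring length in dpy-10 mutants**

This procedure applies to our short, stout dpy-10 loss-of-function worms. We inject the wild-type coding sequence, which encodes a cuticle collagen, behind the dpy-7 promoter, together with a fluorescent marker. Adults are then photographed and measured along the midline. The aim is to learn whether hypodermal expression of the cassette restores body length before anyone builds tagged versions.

1. Identify the cargo. Collagen promoters can miss rescue by a Smad, which calls for elt-3 and pharyngeal co-injections before excluding the hypodermis. DPY-10 is a cuticle collagen, so that concern does not apply.
2. Keep the dpy-7 promoter, because expression tied to molting suits a cuticle gene.
3. Compare synchronized carriers with non-transgenic siblings, which share their background. Percentage gain is 100 × (carrier mean / sibling mean − 1).
4. Check several lines against native-promoter rescue, because labs report mixed results with hypodermal drivers.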